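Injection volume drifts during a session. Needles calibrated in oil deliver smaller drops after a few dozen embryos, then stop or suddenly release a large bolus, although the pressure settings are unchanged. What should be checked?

The likeliest cause is a partly blocked tip, with yolk, debris or dried solution building up until pressure expels the plug. Check these in order:

- Inspect the tip and give a clearing pulse in medium. If flow stays erratic, replace the needle, since raising the pressure invites a bolus.
- Remove particles by spinning the mix at full speed for five minutes and loading from the top. Warm morpholinos to 65°C first.
- Keep the tip submerged between embryos, with slight positive back pressure to stop yolk entering.
- If fresh needles also drift, look for bubbles, a worn holder gasket or leaking tubing.

Recheck drop size every 20 to 30 embryos and after clearing or rebreaking (1 nl is about 124 µm across). Keep batches separate so you can discard suspect ones.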